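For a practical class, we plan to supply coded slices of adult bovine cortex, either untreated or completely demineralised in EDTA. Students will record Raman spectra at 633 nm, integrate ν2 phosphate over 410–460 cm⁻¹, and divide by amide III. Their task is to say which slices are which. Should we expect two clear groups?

A fixed window in a mixed material collects signal from anything that overlaps the target, which misleads when the addition rivals the difference being sought. Bone's matrix contributes here and has a shoulder near 393 cm⁻¹, so integration overstates mineral. To quantify it, one fits 375–500 cm⁻¹ with an organic Gaussian and four phosphate ones, keeps baseline anchors off the shoulder, and totals just the phosphate.

Your students, though, are only sorting two extremes. Demineralised slices will read above zero, perhaps around a sixth of the untreated value, but that cannot close the gap or reverse the order. Expect two clear groups. Use the simple integral, and have students label the high group as untreated.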